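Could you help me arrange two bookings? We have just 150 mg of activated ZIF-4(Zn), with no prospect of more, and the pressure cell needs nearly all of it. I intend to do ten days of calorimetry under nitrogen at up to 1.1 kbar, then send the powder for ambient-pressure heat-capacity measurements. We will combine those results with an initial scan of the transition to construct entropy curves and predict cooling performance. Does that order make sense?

Measure everything you want from fresh powder first, including heat capacity, a wide ambient scan and room-temperature diffraction. The nitrogen runs will lastingly raise the transition by about 50 K and cut its entropy change per gram roughly tenfold. Expect some dense polymorph too.

Afterward, repeat all three measurements. Fit dT/dp from pressurized points alone, since even the recovered ambient point falls below their trend. Build your curves per total mass from exposed-powder data, keeping the initial results separate. Book two heat-capacity slots, one on each side of the pressure work.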